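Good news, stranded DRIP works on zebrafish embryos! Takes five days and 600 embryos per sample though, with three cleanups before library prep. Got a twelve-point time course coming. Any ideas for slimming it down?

Nice work! I'd start by cutting cleanups and using a low-input single-stranded library kit, since lower losses should also save embryos. Assuming your three cleanups follow extraction, fragmentation and elution, keep the first and replace the last with one 1.8x SPRI bead purification. Drop the middle one if you sonicate, simply adding concentrated binding buffer. If you digest, use beads there too.

Next, scale by DNA mass, because a day-old embryo has tens of times more cells than one at the 1,000-cell stage. Split one preparation into your current input, a third and a tenth, and run the shortened protocol in duplicate beside the original. Compare percent input at three positive and two negative loci, then sequence the lowest amount that holds up, since qPCR won't reveal lost library complexity. Around 100 to 200 embryos is a reasonable first target from 24 hours onwards, but early stages may still need 600 or more.

Three days is a realistic aim. Extract and fragment on day one, bind S9.6 overnight, capture on magnetic beads and elute on day two, then make libraries on day three. A single-stranded kit also removes any second-strand synthesis, though it reads the hybrid's DNA strand, so check your strand assignments. If your present library method copes with the lower input, keep it.

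For the time course, dechorionate with pronase, deyolk where practical and snap-freeze staged pellets, checking once that frozen matches fresh. Process one complete replicate of all twelve stages together so that batch doesn't masquerade as development. Add a constant spike-in per microgram of DNA, and check RNase H controls by qPCR throughout, sequencing them only for early, middle and late stages.

If embryos remain limiting, hybrid-directed CUT&Tag needs far fewer cells, but it gives different maps and would need fresh validation. With DRIP already working, I'd rather bank extra clutches for the earliest points, starting now.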